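Whatever travels with an analyte can weaken the reaction used to detect it, while clean standards respond in full.

Blood extracts washed with dichloromethane read low in an enzyme assay for oxidised glutathione, probably because dissolved solvent inhibits the enzyme. Washing with octanol, which barely enters water, preserves the signal.

DNA extracted from cat faeces can carry PCR inhibitors that conceal intestinal parasites. Washing the faeces with chloroform and methanol beforehand reduces the inhibition. In both cases, the target is present but its surroundings silence it.

**Exercise**

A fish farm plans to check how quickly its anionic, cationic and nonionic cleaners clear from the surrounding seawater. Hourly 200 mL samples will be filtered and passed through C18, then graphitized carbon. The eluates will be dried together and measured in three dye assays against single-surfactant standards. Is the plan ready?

**Solution**

Not yet. Anionics correspond to the solvent and the faecal inhibitors, and cationics to the hidden target. Cationics will read low, so clearance will seem too quick. A further effect, which neither example predicts, is that cationics inflate the cobalt thiocyanate assay for nonionics.

No new wash is needed, because C18 already takes most anionics and carbon mainly recovers cationics and nonionics. Preserve that separation by drying each eluate in its own vial. Redissolve each in a measured 4 mL of water and run all three assays on both, with cartridge blanks. Only then add the two amounts for each class and divide by 200 mL.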